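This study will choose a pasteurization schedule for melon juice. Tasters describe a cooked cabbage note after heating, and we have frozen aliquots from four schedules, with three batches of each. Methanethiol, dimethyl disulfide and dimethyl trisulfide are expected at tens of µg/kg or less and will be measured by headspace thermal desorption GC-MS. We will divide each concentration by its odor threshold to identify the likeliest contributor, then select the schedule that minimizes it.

The ranking depends first on the sampler. Steel-cored probes, including carbon-containing ones, can miss methanethiol and may exaggerate trisulfide, which would make us target the wrong odorant.

We will therefore suspend a thin-film SPME device and one glass-jacketed PDMS stir bar above 3 g of juice plus internal standard in a sealed 20 mL vial. The film supplies surface area, and the bar adds capacity. After 150 unstirred minutes at 40 °C, both will be desorbed splitless in one tube at 240 °C, with trapping on Tenax TA at −10 °C and separation on a wax column.

Because experience varies among laboratories, two checks will precede the batches. We will confirm recovery near 10 µg/kg, since large spikes can hide failure. We will also add methanethiol by itself and look for polysulfide growth, which a mixed standard would conceal.

Calibration will be in juice, separately for each compound, because the thiol responds roughly 70 to 100 times more weakly. Values below 5 µg/kg will require confirming spikes. Only then will we calculate threshold ratios and rank the schedules.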